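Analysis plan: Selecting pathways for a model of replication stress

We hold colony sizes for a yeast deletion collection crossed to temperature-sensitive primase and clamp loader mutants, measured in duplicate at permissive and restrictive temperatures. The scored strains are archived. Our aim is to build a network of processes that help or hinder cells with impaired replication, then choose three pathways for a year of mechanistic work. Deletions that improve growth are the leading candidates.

We will measure the conditional protein in each shortlisted strain before its score enters the network. Archived isolates, single mutants and wild type will be grown permissively, heated until the single mutant's protein is depleted, and immunoblotted. Each band will be divided by its loading control and compared with the single mutant's value.

Ranking by reproducibility alone could commit a year to strains that have merely regained their replication protein. Duplicates undergo the same selection for suppressors and can share the error.

Hits with recovered protein will be labeled accordingly and withheld from pathway ranking. Their cause will remain unassigned pending backcrossing, gene add-back and allele sequencing.

A pathway will qualify when protein remains low, a second pathway-specific deletion also rescues, and rescue cosegregates with the deletion and is reversed by complementation. Alleles with stable products will be judged on the genetic criteria.

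Because suppression can also conceal lethality, expected negative interactions that scored as neutral will be retested in tetrads, with rare survivors blotted. Suppressor frequency is unknown, so we will apply no blanket correction.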